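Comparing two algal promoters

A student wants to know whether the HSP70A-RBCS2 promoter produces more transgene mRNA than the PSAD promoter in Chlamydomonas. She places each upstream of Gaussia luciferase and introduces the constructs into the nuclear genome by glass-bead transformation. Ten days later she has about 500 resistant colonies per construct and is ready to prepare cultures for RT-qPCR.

She should first assay luciferase in equal numbers of clones, about 160 per promoter. Expressers make up anything from under 5% to about 80%, often a minority. When they are rare, bulk RNA can lie near background and conceal differences that luminescence reveals. In that case she should extract from each promoter's five best retested clones, reporting a top-expresser comparison and, separately, the fraction expressing. Because evidence is slim and laboratories' results vary, she should confirm that mRNA follows activity and clearly exceeds parental and no-reverse-transcriptase controls.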